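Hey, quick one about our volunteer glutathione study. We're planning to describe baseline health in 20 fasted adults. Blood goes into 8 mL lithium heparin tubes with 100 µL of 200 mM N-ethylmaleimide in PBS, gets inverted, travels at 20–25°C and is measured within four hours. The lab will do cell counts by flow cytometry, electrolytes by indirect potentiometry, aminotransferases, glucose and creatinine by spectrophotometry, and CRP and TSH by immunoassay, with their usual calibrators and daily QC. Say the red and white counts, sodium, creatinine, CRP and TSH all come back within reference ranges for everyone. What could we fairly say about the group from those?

The lab's methods and ranges were established on blood without N-ethylmaleimide, and its QC material won't contain any, so the question is whether your additive disturbs anything these particular tests rely on. You are adding 20 µmol to 8 mL, giving about 2.5 mM and a dilution of just over 1%. That dilution is too small to matter except right at a reference limit, and sodium moves even less because PBS contains it at a similar concentration.

The chemical concern is that NEM blocks thiols, which some enzymes and membrane transporters need. It can promote red cell potassium loss and inhibit glycolysis and susceptible enzymes, so potassium, glucose and aminotransferases deserve a paired-tube check if you report them. Your six results are much less exposed. Counting needs intact cells, which should persist for four hours, and plausible ion shifts are small beside 140 mM sodium. CRP and TSH assays rely on antibody binding to proteins whose structural cysteines are in disulfides, which NEM leaves alone. Jaffe creatinine needs no thiols, and an enzymatic method would see only residual NEM, largely consumed by glutathione and haemoglobin and then diluted in reagent. Hiding real abnormalities would take a substantial bias, which is unlikely here.

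Cell counters also normally receive EDTA blood, and heparin allows platelet clumping that can disturb white counts. That mainly compromises platelet counts and morphology, and the total red and white counts should be usable if the analyser raises no clump flags.

You can fairly say that all 20 volunteers had red and white counts, sodium, creatinine, CRP and TSH within reference ranges, with no indication from those tests of marked inflammation, renal impairment, thyroid dysfunction or sodium disturbance. That supports describing them as apparently healthy at baseline, alongside their histories, although it doesn't exclude all disease or establish their glutathione status. State the tube type and additive in your methods.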